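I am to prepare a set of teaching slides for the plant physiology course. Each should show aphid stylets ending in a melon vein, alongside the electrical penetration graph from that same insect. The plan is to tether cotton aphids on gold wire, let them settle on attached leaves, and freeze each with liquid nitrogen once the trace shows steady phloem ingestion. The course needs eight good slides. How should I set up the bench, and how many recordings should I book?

Most people would aim the nitrogen straight at the aphid, and that was my first thought too. But the stylets are the whole point of these slides, and a direct pour risks losing them. With tethered aphids on melon, they are reported to stay in the tissue more often when the nitrogen lands on the other face of the leaf. So above all I need a setup that puts the leaf between the stream and the insect.

Even that is said to work only once in every two or three tries. Eight slides therefore means 16 to 24 freezes before I allow for dissection mishaps.

This sequence is serviceable, although there may be better ones.

1. Before recording, I will strap the leaf to a holder that also carries the aphid's wire, so that the two move together.
2. Ahead of the freeze, I will turn the holder until the feeding aphid hangs below the leaf.
3. I will keep the nitrogen under vacuum for several minutes, until it solidifies.
4. I will release the vacuum, let the nitrogen liquefy, and pour it on the upper face within about 15 seconds. Powdered dry ice then goes over the leaf to keep it frozen.
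5. I will save the leaf even if the aphid has vanished, since by report the body tends to snap off the stylets in good freezes too.
6. I will cut off the frozen leaf and freeze-substitute it in 95% ethanol, for at least two days at −78.5 °C and at least one day at −20 °C, then let it warm slowly to room temperature.
7. With the leaf still in 95% ethanol, I will search its feeding side under a stereomicroscope with transmitted light.

I will book time for 30 freezes, all poured from above with the aphid underneath, and revise that number as I learn my own yield.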